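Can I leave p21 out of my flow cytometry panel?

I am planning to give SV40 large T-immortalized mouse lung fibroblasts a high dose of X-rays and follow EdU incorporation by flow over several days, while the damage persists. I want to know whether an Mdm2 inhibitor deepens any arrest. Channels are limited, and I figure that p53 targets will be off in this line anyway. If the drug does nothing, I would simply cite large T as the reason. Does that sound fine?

You can save the channel, but measure the targets some other way before giving that reason. Large T mouse fibroblasts strongly induce p21, raise the p53 target set and stop dividing when TRF2 is deleted. My own view is that the damage signal gets strong enough to activate p53 even with large T around. I would bet on induction after heavy irradiation too, though your line has to show it.

Set aside triplicate wells of irradiated and mock-irradiated cells, both without drug. Confirm damage by γH2AX staining, harvest while it is still present, and run qPCR for Cdkn1a, Mdm2 and Gdf15. EdU alone cannot tell you whether those genes respond.

If they stay flat, take your inhibitor question to primary fibroblasts. If they rise together, the line should not be treated as p53-null, and a silenced pathway is no excuse for an inactive drug. That rise would not guarantee full p53 activity, so an important negative is worth repeating in nonimmortalized cells. Keep your flow panel as it is, and add the RNA wells to the first run.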